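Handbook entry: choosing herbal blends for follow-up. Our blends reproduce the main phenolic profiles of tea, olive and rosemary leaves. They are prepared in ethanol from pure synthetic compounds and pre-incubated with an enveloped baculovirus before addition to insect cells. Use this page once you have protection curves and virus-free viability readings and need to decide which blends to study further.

These blends contain only synthetic ingredients, so they have no source of pheophorbide A. In real leaf extracts, traces of that chlorophyll product can explain all protection, and you would subtract its predicted effect. Evidence across labs is mixed, so test the pure pigment whenever you screen leaves. Here, proceed normally.

1. Exclude toxic doses, because cell damage distorts protection.
2. Require dose-dependent protection above control noise, because isolated high readings may be chance.
3. Advance the blends that protect strongly at the lowest doses, because there is no pigment contribution to subtract.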